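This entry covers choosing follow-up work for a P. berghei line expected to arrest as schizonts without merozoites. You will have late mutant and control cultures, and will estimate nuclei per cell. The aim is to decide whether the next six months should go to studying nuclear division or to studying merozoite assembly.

1. Score Giemsa nuclei and Hoechst foci separately, blind, with identical bins. In arrested pbsip2 knockouts, over a third can exceed ten foci while a few percent exceed ten Giemsa nuclei, so check your line before Hoechst steers you toward assembly.
2. Confirm that the stains agree in segmented controls, to catch scoring errors.
3. Image envelopes in discordant mutant cells. Undivided nuclei are likely, but Giemsa may undercount.
4. Choose the project from those images, pursuing division for shared envelopes and assembly for a full complement of separate nuclei.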